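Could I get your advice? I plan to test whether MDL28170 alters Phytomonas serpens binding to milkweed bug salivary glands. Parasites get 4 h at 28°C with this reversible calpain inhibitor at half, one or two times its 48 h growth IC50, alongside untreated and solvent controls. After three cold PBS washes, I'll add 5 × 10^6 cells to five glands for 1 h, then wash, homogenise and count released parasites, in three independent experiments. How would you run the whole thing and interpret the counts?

Could the pretreatment simply kill them? That IC50 describes halved growth over 48 hours, which needn't involve death, so four hours at up to twice that dose is unlikely to kill many. You'll also see their motility when counting after the washes, and adding equal numbers of motile cells takes care of small losses.

So I'd run it as planned, matching solvent across doses, randomising glands, washing identically and counting coded samples. Start binding promptly, since the inhibitor is reversible. Express parasites per gland relative to the solvent control, with each experiment as one replicate. A reproducible, dose-dependent fall would mean that MDL28170 pretreatment reduces gland binding.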